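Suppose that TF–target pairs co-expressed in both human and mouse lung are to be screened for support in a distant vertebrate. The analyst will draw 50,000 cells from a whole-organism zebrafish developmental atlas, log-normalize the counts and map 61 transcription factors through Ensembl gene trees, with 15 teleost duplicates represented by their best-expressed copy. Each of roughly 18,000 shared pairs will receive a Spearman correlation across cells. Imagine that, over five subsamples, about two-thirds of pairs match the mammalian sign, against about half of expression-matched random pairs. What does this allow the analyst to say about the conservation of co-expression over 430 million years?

The expression-matched random pairs show that abundance and detection rates alone give about 50% sign agreement, so the mammalian pairs exceed the baseline by roughly 17 percentage points. Consistency over five subsamples shows that this does not depend on which cells were drawn.

The duplicated factors deserve a moment's thought, because the best-expressed copy may have kept only part of the ancestral role. However, that would usually lose associations carried by the other copy and pull agreement towards chance. The copy was also chosen without reference to its agreement with mammals. Moreover, only 15 of 61 factors are affected. If they contribute about a quarter of the pairs and perform at chance, the rest must agree at roughly 72%. Even if they agreed perfectly, the rest would still be at roughly 56%. Copy choice can shift the estimate, but it is not a credible source of the excess.

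The comparison also spans different tissues and life stages, so the shared signal probably reflects broad cell-type and cell-state programmes, and an individual matching pair is weak evidence when half would match anyway.

The analyst can say that co-expression shared by human and mouse lung is, in aggregate, partly conserved in zebrafish, consistent with a substantial component having persisted over some 430 million years.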